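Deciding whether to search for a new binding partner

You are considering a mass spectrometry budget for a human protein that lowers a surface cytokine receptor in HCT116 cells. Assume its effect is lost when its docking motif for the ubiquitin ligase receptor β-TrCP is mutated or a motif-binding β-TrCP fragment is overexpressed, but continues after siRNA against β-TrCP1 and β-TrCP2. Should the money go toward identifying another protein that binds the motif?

This pattern can arise in two ways. The siRNA might spare enough ligase to do the work, or mutation and fragment might both shut out some other binder. Your data show that the motif is needed without separating those possibilities.

HIV-1 Vpu gives the same pattern against tetherin in 293T cells, yet in 293FT cells lacking both β-TrCP genes it performs about as poorly as its motif mutant. Should your protein behave likewise, you would be paying to replace a partner you already have. Even for Vpu, labs disagree, so examine your line before spending.

1. Try a knockout of both genes and verify protein loss.
2. Express wild type, mutant and empty vector in parental, knockout and β-TrCP2-restored cells.
3. Divide surface receptor by each background's vector value, then compare wild type with mutant. Activity they share does not need the motif.

If knockout closes the gap and restoration reopens it, keep the project on β-TrCP. If the gap outlasts knockout, fund the search.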